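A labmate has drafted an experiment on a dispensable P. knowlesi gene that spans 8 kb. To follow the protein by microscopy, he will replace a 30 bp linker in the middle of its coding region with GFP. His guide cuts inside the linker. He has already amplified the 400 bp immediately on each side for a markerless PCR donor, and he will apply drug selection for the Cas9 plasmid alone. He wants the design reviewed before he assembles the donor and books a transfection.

Go ahead with the single guide and the 400 bp arms already made. Longer arms become important when the homology has to start kilobases from the cut. Had he been removing all 8 kb, each arm would lie about 4 kb out, and I would have asked for at least 800 bp before any thought of a second guide. His edit removes just 30 bp, which puts both arms beside the break. There he can expect roughly three quarters of survivors to be edited, and doubling the arms would add little.

The ordinary procedure applies.

1. Confirm that GFP will be in frame and that the finished donor no longer contains an intact guide target.
2. Join one arm to GFP and then add the other, using nested primers. The product will be about 1.5 kb, comfortably below the roughly 6 kb at which a plasmid becomes the better way to build a donor.
3. Transfect the donor with the Cas9 plasmid, select for the plasmid, and allow around two weeks for the culture to reach 1% parasitaemia.
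4. After recovery, count the fraction of parasites that fluoresce at a stage when the protein is expressed, and call it p. Early signal can come from unintegrated donor, and neither a junction band nor the speed of recovery measures this fraction.
5. Clone by limiting dilution and screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of finding an edited one. If p is 0.75, three suffice, and six give a margin.
6. Test each clone for both junctions and for loss of the original linker allele, because unedited parasites often survive in the mixed culture.

The expected yield rests on limited evidence, so his own count should set the final number of clones. If the insertion slows growth, edited parasites will probably be scarcer, and he should clone earlier.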